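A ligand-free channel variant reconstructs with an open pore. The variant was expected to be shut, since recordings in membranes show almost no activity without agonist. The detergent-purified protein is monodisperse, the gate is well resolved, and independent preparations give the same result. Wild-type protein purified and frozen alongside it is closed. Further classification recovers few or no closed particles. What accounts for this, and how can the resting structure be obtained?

Most likely, the mutation weakens the closed state, and the detergent preparation acts as a mild activator that tips it open. Wild type has enough stability to stay shut, so its closure does not show that the conditions are neutral. Resting recordings can hide this difference, so compare both at low agonist, where a sensitised variant should open much more.

1. Restore the membrane first. Purify with lipid present and reconstitute into roomy nanodiscs, matching the recording membrane's composition as closely as practical. Run wild type alongside. Closure in a small dataset would support this explanation. Nanodiscs do not guarantee native gating, though, and fluorinated detergents added to correct preferred orientation can also shift it.
2. If it stays open, look for a retained activator, such as detergent or lipid in a regulatory pocket. Change the extraction detergent, or avoid it by using native nanodiscs or membrane vesicles.
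3. Check the whole pore, including the selectivity filter. An inactivated channel can have an open gate yet pass no current, although a normal agonist response argues against this being its resting state in membranes.

A liposome flux assay is a useful quick check, because low basal flux with agonist-evoked activity shows that the purified variant can still return to rest.

If nanodiscs fail, image it in liposomes, or add an antagonist or regulatory protein known to favour closure. Describe the latter as a ligand-bound structure, and compare it with closed wild type, with and without that ligand, before treating it as a model of the resting state.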